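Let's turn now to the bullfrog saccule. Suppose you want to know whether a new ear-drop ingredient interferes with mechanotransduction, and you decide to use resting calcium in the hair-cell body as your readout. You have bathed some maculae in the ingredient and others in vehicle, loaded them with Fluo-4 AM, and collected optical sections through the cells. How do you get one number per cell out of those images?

Turn each cell sideways, average the fluorescence between its midpoint and its base, and divide by the vehicle mean. Why skip the bright top? Dye there seems to be caught inside organelles, and it keeps glowing after transduction stops. A short load at room temperature doesn't fully prevent that. Measure there, and a real blocker can look harmless. Down below, breaking tip links costs you about half the signal. That expectation comes from chick, so in frog, first plot brightness along control and treated cells and make sure your box lies beneath the speckles.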